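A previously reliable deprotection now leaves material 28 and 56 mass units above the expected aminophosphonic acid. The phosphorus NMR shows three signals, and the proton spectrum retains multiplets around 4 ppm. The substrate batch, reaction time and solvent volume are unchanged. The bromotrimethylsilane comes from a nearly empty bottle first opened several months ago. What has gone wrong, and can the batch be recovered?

Your TMSBr has almost certainly hydrolysed through repeated opening, and the batch should be recoverable. The +28 and +56 species are the monoethyl and diethyl esters, which with the product explain three phosphorus signals. The 4 ppm multiplets are their remaining ethoxy groups.

Resubject the whole mixture:

- Evaporate two or three times from dry toluene or acetonitrile and dry under high vacuum, since water and alcohol consume the reagent.
- Suspend in dry acetonitrile or DCM under nitrogen and add 8 to 10 equivalents from a fresh bottle. The free acid groups consume some, and the solid should dissolve as it silylates.
- Stir overnight at room temperature, then check a methanol-quenched aliquot by LC-MS and phosphorus NMR.
- Once both esters are gone, evaporate, stir in aqueous methanol for an hour and isolate as usual.

If fresh reagent stalls too, suspect wet solvent or poor solubility, and repeat in newly dried acetonitrile at 40 °C. A robust compound can instead be refluxed overnight in 6 M HCl. Any +28 that persists after the ethoxy signals disappear is probably N-ethyl amine and needs separating.

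Small bottles or ampoules kept under nitrogen will prevent a repeat. Fuming is no proof of quality, because degraded reagent fumes too.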